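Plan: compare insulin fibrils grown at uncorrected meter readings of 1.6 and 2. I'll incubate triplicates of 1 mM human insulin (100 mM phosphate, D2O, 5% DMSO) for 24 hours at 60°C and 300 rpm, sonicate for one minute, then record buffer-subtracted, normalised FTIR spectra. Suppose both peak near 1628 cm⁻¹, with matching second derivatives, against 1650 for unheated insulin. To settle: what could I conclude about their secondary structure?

The shift from 1650 to 1628 cm⁻¹ indicates conversion of mainly helical insulin to the intermolecular β-sheet typical of amyloid. Matching second derivatives mean that the underlying bands also agree.

Could the DMSO be responsible? It can influence aggregation, but both sets contain the same 5%, and it has no significant amide I absorption. Any effect belongs to the shared growth conditions, which are the ones I am asking about. The isotope correction likewise raises both readings by about 0.4, preserving their separation.

FTIR does not resolve every difference in packing or morphology. I could conclude that, in this medium, both conditions give β-sheet-rich fibrils with secondary structures indistinguishable by FTIR.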